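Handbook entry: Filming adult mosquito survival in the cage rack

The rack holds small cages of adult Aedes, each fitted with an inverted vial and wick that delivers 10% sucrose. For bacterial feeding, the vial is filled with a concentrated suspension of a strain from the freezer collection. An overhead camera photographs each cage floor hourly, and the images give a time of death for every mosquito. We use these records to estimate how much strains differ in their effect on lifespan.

Fit a second vial containing sterile water, and keep matched cages without it for comparison. When a dense suspension is the only drink, the camera records the combined effects of infection and water restriction. Water may extend median survival by a few days with a harmful strain and by well over a week with a weakened one. A single vial can therefore rank strains correctly while badly understating their difference.

1. Mount the water and sugar vials well apart, in control cages too, so that liquid cannot pass between the wicks.
2. Keep water available throughout, replacing it daily to limit drying and contamination. Renew all sugar vials on one schedule. Offer no clean sugar beside the bacteria, since mosquitoes could then skip the exposure.
3. Assign mosquitoes from the same cohort to cages without water for every strain and the control. Plain sucrose cannot substitute for this comparison because it supplies clean water itself. If the rack fits only one condition, provide water.
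4. At 24 to 48 hours, plate about six guts per group from spare cages on selective agar. Cover both conditions, since water may reduce intake. Look for at least four positives in exposed groups and none in controls. Count again later to detect clearance.
5. For each treatment, subtract median survival without water from median survival with it. Test the strain-by-water interaction in a survival model accounting for cage and cohort, because one correction may not fit all strains.
6. Report the conditions separately. Excess deaths despite water are unlikely to be from thirst alone. Better survival at similar gut loads suggests water stress, while lower loads may mean reduced exposure or clearance.

The rough sizes above rest on little evidence and may shift with humidity and schedule, so measure your own. The effect is not established at low doses and does not apply to larvae.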